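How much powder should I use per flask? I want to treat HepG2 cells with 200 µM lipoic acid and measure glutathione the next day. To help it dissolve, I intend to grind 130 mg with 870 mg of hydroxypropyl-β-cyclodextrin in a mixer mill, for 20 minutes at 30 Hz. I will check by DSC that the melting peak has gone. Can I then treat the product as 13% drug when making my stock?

Spray-dry the mixture instead, and measure its drug content before making the stock. Your milling conditions can give a powder with about a third less lipoic acid than expected, so the intended 200 µM could be nearer 130 or 140. The melting peak disappears in deficient powder too, so DSC will give you no warning. The drug might break down at the ball impacts or remain stuck to the jar and balls, but neither explanation is confirmed.

Spray-drying retains practically all of it. Dissolve your 870 mg of cyclodextrin in 50 mL of water, add the 130 mg of lipoic acid, and dissolve at 40 °C. Feed at about 4.4 mL/min with the inlet at 120 °C, targeting 54 °C at the outlet.

Next, dissolve several portions in equal parts methanol and water and quantify them by C8 HPLC at 215 nm. Investigate any result far above the expected content. Keep the powder away from light, and once the portions agree with 13%, use that figure for your stock.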